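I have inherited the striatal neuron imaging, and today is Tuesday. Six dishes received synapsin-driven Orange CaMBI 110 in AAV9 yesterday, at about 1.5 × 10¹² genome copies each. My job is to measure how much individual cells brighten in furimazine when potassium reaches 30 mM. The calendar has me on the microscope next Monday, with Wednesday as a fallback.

A quick average from next Monday would probably understate the response. That is day 7, and at this dose the sensor may have aggregated widely by day 5. Neurons with puncta stay reassuringly fluorescent, yet their bioluminescence is feeble and stimulation does nothing to it. Wednesday would be no rescue.

I will move to this Friday, day 4, and ask for another culture to transduce later as my fallback. Since the cutoff comes from sparse, qualitative evidence, I will tally puncta under high magnification each day from Thursday. One dish will go toward confirming that potassium raises the light output.

If Friday looks dim, I must check fluorescence before rebooking. A weak, uniform fill could justify Saturday. Dots would mean new cells and an earlier session, or less virus. I can gather more light with the high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures.

I will strike out punctate cells from the images alone and log their percentage. For the others, I will report L/B − 1, where L is background-subtracted light and B is a decaying exponential plus plateau fitted to unstimulated frames.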